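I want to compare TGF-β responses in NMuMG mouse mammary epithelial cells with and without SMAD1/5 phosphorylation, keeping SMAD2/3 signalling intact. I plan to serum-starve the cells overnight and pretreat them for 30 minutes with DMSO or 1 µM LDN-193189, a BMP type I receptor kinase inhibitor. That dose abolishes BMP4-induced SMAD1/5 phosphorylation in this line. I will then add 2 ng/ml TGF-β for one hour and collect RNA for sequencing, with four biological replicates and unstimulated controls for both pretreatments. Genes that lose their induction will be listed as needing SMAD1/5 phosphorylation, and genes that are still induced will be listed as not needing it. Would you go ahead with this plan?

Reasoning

Sequencing will show which transcripts rise after TGF-β with and without the drug. Turning that into two lists requires LDN-193189 to remove TGF-β-induced SMAD1/5 phosphorylation while sparing SMAD2/3, yet the evidence for the dose comes from a different ligand.

BMP4 signals through BMP type I receptors, which the drug inhibits directly. TGF-β signals through ALK5, which can activate the BMP-type receptor ACVR1 and can also phosphorylate SMAD1/5 itself in some settings. The ACVR1 route should be drug sensitive, but any direct ALK5 contribution would be much less so. Abolishing the BMP4 response therefore does not establish a complete block here. If some phosphorylation remains, genes needing only a little could stay induced and be wrongly listed as independent. Replication would simply reproduce that error.

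The opposite mistake is also possible. At 1 µM, LDN-193189 is well above the concentration needed for its main targets and can begin to inhibit ALK5 and other kinases. A partial fall in SMAD2/3 activity could then put sensitive genes on the dependent list. This also means that simply raising the dose would be a poor remedy.

I am less concerned about basal BMP signalling, since the drug will lower baseline expression of targets such as Id1, but your two unstimulated controls allow induction to be compared within each pretreatment. The timing is also sensible, because one hour catches the transient SMAD1/5 response and limits secondary transcription.

I would hold the sequencing until you have run one immunoblot experiment under these exact conditions, with TGF-β as the stimulus, measuring phosphorylated SMAD1/5 and SMAD2/3 at about 30 and 60 minutes across a few inhibitor doses including 1 µM. I cannot say that the block will be incomplete, but I am sure the BMP4 result does not settle it. Proceed at a dose that removes the SMAD1/5 response and preserves SMAD2/3. If none does, use SMAD1/5 depletion instead, since the drug would not support either list reliably.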